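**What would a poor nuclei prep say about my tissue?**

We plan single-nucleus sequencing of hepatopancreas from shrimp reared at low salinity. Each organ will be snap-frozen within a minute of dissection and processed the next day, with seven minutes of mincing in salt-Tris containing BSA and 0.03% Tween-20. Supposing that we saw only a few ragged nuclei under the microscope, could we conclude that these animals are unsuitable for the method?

**Best answer**

Most people would blame decay before or during storage, but immediate freezing and next-day use make that unlikely.

Look instead at your use of a single, fairly forceful processing condition, with nothing gentler beside it. Many treatments pass a peak, after which they destroy more value than they add. Anti-scarring coatings on implants are an example: a thick layer can cause more scar than a bare surface, probably by roughening it.

Your counterpart to the excess coating is detergent lysis. It will make the tissue look worse than it is, so no, you couldn't draw that conclusion. You could be abandoning good animals over damage done in the dish.

In frozen shrimp hepatopancreas, thawing in buffer is enough to release nuclei, and Tween can degrade them beyond use. The evidence is qualitative, and direct attack on bare nuclei is the probable explanation. Take a spare 10–50 mg piece and thaw it in 1 mL of cold buffer with the Tween left out. Mince for one minute, pipette for one, and filter at 40 µm and then 20 µm. Stain and look for smooth outlines, increasing disruption only if nuclei remain trapped in cells or fragments.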